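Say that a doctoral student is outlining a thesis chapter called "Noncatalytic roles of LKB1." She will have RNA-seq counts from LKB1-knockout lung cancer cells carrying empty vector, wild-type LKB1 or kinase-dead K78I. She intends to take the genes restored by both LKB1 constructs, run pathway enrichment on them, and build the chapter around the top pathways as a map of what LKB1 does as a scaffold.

**Question 1. Would her gene list identify noncatalytic functions?**

No. K78I has been reported to retain around 10% of the normal enzyme's activity, and its effect on transcription depends on that activity. Cells expressing it resemble wild type more than the knockout, so her list would credit catalytic effects to scaffolding, and the enrichment would inherit the mistake.

**Question 2. Which samples would let her make the distinction?**

She needs cells expressing inactive D194A, whose transcription is closer to the knockout's. She should sequence them alongside the other three lines, with LKB1 protein matched between constructs. Among genes that wild type restores, those restored by both mutants are her candidates for kinase independence. Those restored by K78I but not D194A probably need only residual activity.

**Question 3. What can she write if the thesis is due before she can add them?**

She can report which genes a partly active allele restores. She should retitle the chapter accordingly, and present the D194A comparison as the experiment that must precede any noncatalytic claim.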